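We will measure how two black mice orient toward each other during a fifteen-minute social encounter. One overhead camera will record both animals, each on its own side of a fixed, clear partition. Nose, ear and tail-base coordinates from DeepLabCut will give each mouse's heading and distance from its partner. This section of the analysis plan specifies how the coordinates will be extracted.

Standard practice is to track the unaltered video, and its weakness appears when look-alike animals crowd together, where multi-animal DeepLabCut drops keypoints. For a fixed group in such contact, drawing corrected identity markers onto the footage and training a single-animal project with separate parts per individual recovers more correct points.

Here the partition keeps the mice apart. Neither can cover the other from above, and the side of the arena gives identity. Drawn markers would add labor without supplying anything we lack.

We will therefore crop each video into its two compartments and label frames from both sides. We will train an ordinary single-animal model, run it on each crop, and assign identity by side. Accuracy will be reported on hand-labeled, held-out frames, including approaches to the partition, as correct points divided by all true points, with misplacements counted separately. After adding the crop offsets back to restore shared coordinates, we will calculate heading and distance directly from these ordinary tracks.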